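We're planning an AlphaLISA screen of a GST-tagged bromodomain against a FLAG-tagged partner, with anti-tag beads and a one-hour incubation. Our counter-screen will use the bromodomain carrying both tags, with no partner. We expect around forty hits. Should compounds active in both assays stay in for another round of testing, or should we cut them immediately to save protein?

Keep them for now. Your counter-screen still has the drug target in it, and a control like that offers two ways to lose signal: a compound can disturb the detection system, or it can bind the target. Cutting everything that responds could cost you real bromodomain ligands.

True binders can suppress a dual-tagged GTPase control in HTRF, possibly by changing association between GST fusions. The evidence is thin, and for your beads it is only grounds for checking.

Still, activity without the partner isn't enough to call an artefact. Make FLAG-GST with no bromodomain. Adjust the dual-tagged protein to give the primary assay's signal, and use FLAG-GST at the same concentration, with identical beads and buffer. Run dose responses in all three, and cut whatever inhibits FLAG-GST at doses similar to the primary assay. If that curve is flat, test direct binding to the GST-free bromodomain by thermophoresis or SPR.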